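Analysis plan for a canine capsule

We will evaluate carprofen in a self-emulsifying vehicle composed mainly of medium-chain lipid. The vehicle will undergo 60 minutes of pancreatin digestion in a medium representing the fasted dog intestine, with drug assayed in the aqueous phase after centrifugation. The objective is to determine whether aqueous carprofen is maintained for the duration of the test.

Aqueous drug can plunge and rebound during lipolysis. In a lipid-rich medium-chain vehicle, tolfenamic acid's decyl phenylalanine ester salt enters dense oil and some precipitate within minutes, but is mostly aqueous at an hour. As this is not established for carprofen, we will test for it.

Replicate digests will be sampled immediately before enzyme and after 5, 15 and 60 minutes, with prompt lipase inhibition, identical centrifugation and exclusion of sedimented oil. If either early dilution-corrected value is clearly below both ends, we will conclude that aqueous drug was not maintained, however high it finishes.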